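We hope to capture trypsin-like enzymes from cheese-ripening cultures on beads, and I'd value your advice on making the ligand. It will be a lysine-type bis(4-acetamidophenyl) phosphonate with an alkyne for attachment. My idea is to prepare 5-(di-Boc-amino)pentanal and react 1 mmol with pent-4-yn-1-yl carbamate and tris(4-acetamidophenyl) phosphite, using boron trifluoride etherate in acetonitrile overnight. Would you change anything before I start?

I would change the aldehyde to 5-azidopentanal. That takes the condensation from 5% or less with double Boc to roughly 60–70%, and it tolerates your alkynyl carbamate. Keep the catalyst and solvent, and stir for 16 hours at room temperature. Handle the azide as potentially explosive, in small amounts behind a shield, and never distil it. To uncover the amine, give it 72 hours with polymer-supported triphenylphosphine in THF, with water for hydrolysis, then filter. Once a pilot shows the alkyne and both aryl esters intact, reduce the remainder and load your beads.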